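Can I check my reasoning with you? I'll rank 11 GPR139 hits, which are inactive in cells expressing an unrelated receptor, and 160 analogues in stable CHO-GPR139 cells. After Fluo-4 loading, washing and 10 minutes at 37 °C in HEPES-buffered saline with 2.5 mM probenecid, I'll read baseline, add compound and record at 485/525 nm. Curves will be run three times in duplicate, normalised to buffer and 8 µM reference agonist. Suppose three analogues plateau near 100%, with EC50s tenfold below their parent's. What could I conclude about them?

I'll begin with what a Fluo-4 assay relies on. It works best with adherent cells that retain the dye and carry a receptor that rapidly releases stored calcium. CHO cells with probenecid suit it, and GPR139 couples to Gq/11. Washing also removes the medium's tryptophan and phenylalanine, which weakly activate this receptor, so the method fits the material.

Could the three analogues produce a signal without the receptor? Fluorescent compounds, ionophores or agonists at an endogenous CHO receptor could, and only the parents have been counterscreened. But a small structural change would have to introduce a new activity, tenfold more potent than the parent's, that also happens to level off at the reference maximum. Compound fluorescence generally keeps rising with concentration, and membrane damage tends to give sustained calcium elevations. With clean parents and saturating curves, I think this is unlikely, and the raw traces would usually reveal it.

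I also wonder what the 100% plateau means. In an overexpressing line, receptor reserve and calcium amplification can let a partial agonist reach the same ceiling as a full one. That is plausible enough to limit claims about intrinsic efficacy, and the EC50 shift could reflect better binding, better activation or both. It doesn't undo the functional ranking, because parent and analogues are tested in the same system, and tenfold is well beyond the roughly two- to threefold variation typical of such assays.

I would conclude that these three are very likely GPR139 agonists about ten times more potent than their parent in this assay, with maximal calcium responses comparable to the reference. I'd take them forward, running them through the existing unrelated-receptor line as routine confirmation. Binding measurements or lower receptor expression would be needed only to claim higher affinity or full intrinsic efficacy.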